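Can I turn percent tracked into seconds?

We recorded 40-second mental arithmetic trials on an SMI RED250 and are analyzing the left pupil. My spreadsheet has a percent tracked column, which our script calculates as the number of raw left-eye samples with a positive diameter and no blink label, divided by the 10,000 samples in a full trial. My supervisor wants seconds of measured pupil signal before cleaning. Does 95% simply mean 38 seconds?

A tracking percentage reflects pupil recording time only if every gap counts against it. BeGaze's own ratio leaves blinks unpenalized, apparently however long they last, so dropouts labeled as blinks can cost one eye over a third of a trial that still scores 98%. That figure needs checking against the eye's raw samples and blink lengths.

Your column already comes from the analyzed eye's raw samples, and anything labeled as a blink lowers it. Go ahead and multiply: 0.95 × 40 gives 38 measured seconds.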